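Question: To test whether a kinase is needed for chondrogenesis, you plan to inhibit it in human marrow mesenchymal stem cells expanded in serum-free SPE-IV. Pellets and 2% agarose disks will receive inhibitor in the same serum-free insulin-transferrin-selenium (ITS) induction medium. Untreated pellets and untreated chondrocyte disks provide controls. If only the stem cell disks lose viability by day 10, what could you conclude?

Model answer: The affected culture is also the only one in which these cells lack close neighbours. Isolation can withdraw survival cues that a minimal medium does not replace. Embedding could thus account for the deaths, and it would be unsafe to credit the kinase with a survival role.

These stem cells can die in agarose in ITS pellet medium without any inhibitor, perhaps from lost contact and anchorage. Pellets and chondrocytes survive, so neither control excludes this. Supplementing with 5% SPE-IV maintains viability without preventing differentiation. Include it in all arms throughout induction, add vehicle-only stem cell disks, and confirm their survival by live/dead staining of undigested gels at day 10 before attributing anything to the inhibitor.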